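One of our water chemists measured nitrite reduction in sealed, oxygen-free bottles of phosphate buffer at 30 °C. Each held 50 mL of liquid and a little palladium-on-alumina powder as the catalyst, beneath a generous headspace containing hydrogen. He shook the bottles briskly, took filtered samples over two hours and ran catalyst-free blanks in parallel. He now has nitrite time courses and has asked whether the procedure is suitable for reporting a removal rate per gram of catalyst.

Keep the bottles shaking, because this suspends the powder and delivers hydrogen to it. Standing incubation is advisable for dilute anammox extracts with ascorbate and phenazine, where limited observations suggest that agitation reduces enzyme activity. His catalyst is a supported metal, so that concern does not apply, and letting it settle would starve it of reactants. I approved the procedure. He should fit the initial rate of nitrite loss, subtract the blank, multiply by liquid volume and divide by catalyst mass, making the routine check that faster shaking no longer raises the rate.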